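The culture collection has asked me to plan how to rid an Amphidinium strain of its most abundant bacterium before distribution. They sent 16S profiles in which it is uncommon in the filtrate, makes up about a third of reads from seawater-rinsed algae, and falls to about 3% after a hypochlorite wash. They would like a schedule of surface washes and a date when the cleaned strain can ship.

Only bleach depletion suggests that this bacterium is outside, and nobody has imaged it. An internal resident can fall just as far, perhaps through DNA damage or removal of an abundant extracellular stage, and could outlast surface cleaning. Evidence for this is scant, and ordinary attachment remains possible. I will quote both percentages and reply that it is closely associated, with location unresolved. Before promising a date, I will locate it in confocal stacks using a specific fluorescent hybridization probe and an antisense control.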